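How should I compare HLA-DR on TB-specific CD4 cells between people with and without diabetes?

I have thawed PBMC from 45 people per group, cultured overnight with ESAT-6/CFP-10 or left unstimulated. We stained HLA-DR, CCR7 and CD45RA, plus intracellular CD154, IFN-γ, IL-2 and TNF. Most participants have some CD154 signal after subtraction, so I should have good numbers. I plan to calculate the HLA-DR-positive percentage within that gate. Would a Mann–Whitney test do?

Mann–Whitney can handle an unadjusted comparison, but first establish who has TB-specific cells to describe.

After overnight culture of thawed PBMC, CD154 can remain above background in many unsensitised people. Subtraction removes neither counting noise nor non-specific activation from the stimulation. Your HLA-DR percentage is also uncorrected for background, so in a non-responder it may describe mostly irrelevant cells. A general difference in activation with diabetes could then pass for a TB-specific one.

I would work in this order:

1. Plot the raw unstimulated frequency of each functional marker in both groups.
2. Redefine the population as CD4 cells producing one or more of IFN-γ, IL-2 and TNF. This is the biggest change. CD154 is still informative on those cells, but report cells with CD154 and no cytokine separately, with their specificity marked as unconfirmed.
3. Export cytokine-positive and total CD4 counts for each pair of wells, and run MIMOSA, a Bayesian mixture model for such data. Failing that, use a one-sided Fisher's exact test per person and correct by Benjamini–Hochberg.
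4. Retain people who reach a false discovery rate of 0.01 or lower and also have at least three times their unstimulated frequency. With a background of 0.04%, for instance, someone needs 0.12% as well as significance.
5. Calculate HLA-DR and memory proportions within the cytokine-positive cells of those people only. Now compare groups, stating how many qualified in each.

Expect a smaller sample. The rule can also drop roughly one to three in ten people who are positive by interferon-gamma release assay (IGRA), with recent converters at the higher end, so your conclusion applies to detectable responders.

The case against CD154 alone rests on little data, and not every lab sees the problem. Put IGRA-positive and IGRA-negative people from your population through the same protocol and see which gate tells them apart. Unstimulated wells cannot answer that question.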